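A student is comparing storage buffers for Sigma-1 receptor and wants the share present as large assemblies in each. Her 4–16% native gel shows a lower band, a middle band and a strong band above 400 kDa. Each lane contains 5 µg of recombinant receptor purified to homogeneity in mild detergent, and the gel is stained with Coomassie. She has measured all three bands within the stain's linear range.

A band's intensity equals its receptor signal plus the signal from anything else detected there. On native immunoblots of heavily loaded RIPA lysate, off-target antibody binding can dominate the top band, which then persists in knockouts and must be excluded.

Here, the receptor is the only protein loaded and no antibody is involved, so the second term drops out. The top, middle and lower intensities, T, M and L, are each roughly proportional to receptor mass. The large-assembly share on the gel is therefore T/(T+M+L), and she should count all three bands as usual.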